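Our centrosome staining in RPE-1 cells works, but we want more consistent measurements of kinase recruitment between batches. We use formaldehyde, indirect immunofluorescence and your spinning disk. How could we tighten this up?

The biggest gain is usually normalising to a control stained and imaged in every batch.

1. Match cell cycle stage using EdU or mitotic morphology, because centrosome composition changes sharply towards mitosis. Keep seeding density constant too.
2. Standardise fixation time and temperature, use fresh methanol-free formaldehyde, and aliquot single antibody lots.
3. Warm up the lasers, keep acquisition settings fixed, and take unsaturated stacks at 0.3 µm steps. Correct uneven illumination with a dye slide.
4. Locate centrosomes with an independent marker, then sum kinase intensity in a fixed volume and subtract local background. Avoid dividing by γ-tubulin or pericentrin, which also change.
5. Measure about 50 cells per condition in at least three batches, treating batches as replicates.

If variation persists, image fluorescent beads each session to separate microscope drift from staining differences.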